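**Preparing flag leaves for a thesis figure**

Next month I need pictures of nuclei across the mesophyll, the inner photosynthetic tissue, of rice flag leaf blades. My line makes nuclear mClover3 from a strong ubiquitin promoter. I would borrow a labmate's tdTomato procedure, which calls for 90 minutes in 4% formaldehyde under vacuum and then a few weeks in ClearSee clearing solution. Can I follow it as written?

It needs two changes. In cleared rice blade mesophyll, 90 minutes of fixation keeps nuclear tdTomato bright but leaves mClover3 hard to see, so your expressing leaves could look empty. Scrape the upper surface two or three times with a razor blade before fixing, and extend fixation to three hours. Together these give strong mClover3 signal, although it is uncertain whether all the fluorescence is retained. Scraping takes off some mesophyll, so make sure that the cells you want remain. Then wash, clear as planned and take your pictures beside identically treated wild type.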